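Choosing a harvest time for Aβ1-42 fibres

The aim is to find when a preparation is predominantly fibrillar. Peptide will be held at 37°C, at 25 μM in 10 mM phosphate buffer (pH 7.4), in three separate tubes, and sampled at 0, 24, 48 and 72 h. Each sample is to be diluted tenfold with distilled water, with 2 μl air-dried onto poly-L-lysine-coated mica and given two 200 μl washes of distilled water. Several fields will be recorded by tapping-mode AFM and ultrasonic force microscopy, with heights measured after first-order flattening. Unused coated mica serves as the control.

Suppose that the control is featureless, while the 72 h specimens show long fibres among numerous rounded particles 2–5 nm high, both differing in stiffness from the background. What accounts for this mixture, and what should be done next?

Could the rounded particles be dried buffer? Unused mica wouldn't reveal that, and stiffness contrast doesn't identify peptide. But dilution leaves 1 mM phosphate, so I'm depositing only 2 nmol, roughly 0.3 µg, of very soluble salt and washing with 400 µl of water. That is far more than needed to dissolve it, so numerous surviving crystals are unlikely. The featureless control also argues against polylysine bumps.

I next wonder whether dilution and drying created the particles. Drying could cluster some remaining monomer, but established Aβ1-42 fibres are unlikely to fall apart within minutes. Either way, the particles would mostly represent peptide not yet in fibres, and heights of 2–5 nm suit oligomers.

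I read this as real fibres coexisting with oligomers and perhaps short protofibrils, so conversion is incomplete at 72 h. I would extend the incubation, sampling at about 96, 120 and 168 h, and harvest when fibres dominate and the particle population stops falling. I'd judge that by approximate volume rather than counts, because one long fibre holds as much peptide as hundreds of small particles, and confirm the chosen time by pelleting the fibres and measuring the peptide left in solution.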